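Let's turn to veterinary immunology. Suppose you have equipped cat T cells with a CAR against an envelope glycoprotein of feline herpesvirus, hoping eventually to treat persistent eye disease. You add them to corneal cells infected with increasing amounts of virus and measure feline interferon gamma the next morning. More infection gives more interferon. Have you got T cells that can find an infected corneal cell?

That interferon appears when antigen clusters the receptor, and your wells hold two possible sources: corneal cells and the virions they shed. Raise the dose and you raise both, so either could draw your curve.

Leave the corneal cells out, then. Offer graded amounts of purified virions to your CAR cells, irrelevant CAR cells and unmodified cells. If only yours respond, particles suffice. You have to check, because other receptors cannot predict this one's behaviour. Before saying it finds infected cells, show me antigen on their intact surfaces and show me that they are specifically lysed.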